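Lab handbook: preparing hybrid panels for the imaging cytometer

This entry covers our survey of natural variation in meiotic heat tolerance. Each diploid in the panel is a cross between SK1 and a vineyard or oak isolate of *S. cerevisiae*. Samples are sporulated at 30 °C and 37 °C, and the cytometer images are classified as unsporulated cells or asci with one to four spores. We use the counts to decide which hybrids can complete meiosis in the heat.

1. Sporulate the panel on agar containing 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Near the heat limit, shaken liquid can give almost no asci, making a capable strain look sterile on any instrument.
2. Put the 30 °C controls on the same agar, so that temperature is the only difference.
3. To inoculate, grow three colonies per hybrid overnight at 30 °C, each in 5 mL YPD. Pellet gently for two minutes, resuspend in 450 µL sterile water, and spread 150 µL per plate. Separate colonies reveal variation between cultures.
4. Incubate for ten days, since earlier harvests have not been validated.
5. Scrape a quarter of each lawn into 1 mL water and image within three days. Omit digestion to keep asci whole, and report tetrads separately because heat can increase incomplete asci.
6. Pilot unfamiliar hybrids in liquid too, comparing tetrad yields. The advantage of agar is established for few backgrounds, and some strains fail either way. Always record the culture method beside a negative result.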